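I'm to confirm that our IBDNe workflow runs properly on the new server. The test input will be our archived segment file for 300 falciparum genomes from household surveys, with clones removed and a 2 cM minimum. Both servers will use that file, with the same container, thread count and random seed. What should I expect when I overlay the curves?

Clustered sampling makes me think of close kin, who can distort a fitted history far from their own generation. In IBDNe, segments with ancestors under 1.5 generations back can contribute to a false dip near generation 20, even when accurately called, and longer cutoffs retain them. Labs differ in finding this, so anyone interpreting such a dip should check by simulation.

To mislead me, though, the dip would have to be read as history. I'm only asking whether two machines agree, and both receive exactly the same relatives.

I expect matching curves, including any dip. I'll run the file unchanged, compare the output tables, and treat a discrepancy as a computing problem.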